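Reading hastily, I'd take an unstained nematode larva to lack the protein being sought. But antibodies enter only after its cuticle is partly digested, and strains need very different times, for reasons nobody knows. It may simply be sealed.

Likewise, lipid transfer between cells can seem absent across a fine-pored insert yet appear with unfiltered donor medium, possibly because the pores retain large carriers. Both negatives can come from blocked passage.

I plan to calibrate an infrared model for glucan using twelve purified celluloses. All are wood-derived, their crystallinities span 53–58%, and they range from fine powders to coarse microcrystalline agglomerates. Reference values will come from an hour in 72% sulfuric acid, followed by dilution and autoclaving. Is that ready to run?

I'm applying one exposure to samples of unequal accessibility, so the least open may read lowest. Dense cellulose is probably my cuticle or insert, and the model could learn that coarseness means less glucan. I can't bypass this barrier, so I must loosen it, as with the larvae.

Some agglomerated grades hydrolyse incompletely in an hour even when their crystallinity matches that of easy ones. I'll ball-mill and dry the coarse samples, then swell 5 mg in 50 µL of acid for four hours at room temperature. That should recover more glucose without noticeable xylose or mannose loss. As support is thin, I'll run one-hour portions alongside, total everything against dry mass, and record any deficit, which could remain 6–7%.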